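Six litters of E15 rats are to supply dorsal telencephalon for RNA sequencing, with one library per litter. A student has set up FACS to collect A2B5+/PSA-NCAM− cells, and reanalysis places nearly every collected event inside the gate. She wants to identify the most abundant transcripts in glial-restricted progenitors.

Before extracting RNA, grow the cells for about seven days on fibronectin/laminin in defined, serum-free medium with 10 ng/mL bFGF, passaging twice and discarding unattached cells.

To see why, let p be the progenitor fraction, and G and N be expression in progenitors and neurons. With similar RNA content per cell, signal = pG + (1 − p)N. Neurons share this surface phenotype, so p stays near 0.2 however strict the gate. They survive and adhere poorly in these cultures, driving p toward 1 and the signal toward G for culture-expanded progenitors. Confirm their loss by βIII-tubulin staining.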